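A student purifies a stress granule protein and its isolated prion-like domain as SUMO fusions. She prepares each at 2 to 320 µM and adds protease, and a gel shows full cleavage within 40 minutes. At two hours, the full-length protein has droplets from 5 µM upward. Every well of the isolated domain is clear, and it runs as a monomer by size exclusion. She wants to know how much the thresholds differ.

**1. Does the domain's threshold exceed 320 µM?**

It is undetermined. Weakly interacting domains can remain clear and monomeric for roughly 10–12 hours after cleavage, even at concentrations that eventually condense.

**2. How should she make the comparison?**

She should seal both series immediately after adding protease, keep them at constant temperature, and score both at one time, at least 12 hours later.

**3. Is that certain to be long enough?**

No, the timing rests on limited evidence. She should reimage at 24 hours and keep waiting if lower concentrations have gained droplets.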